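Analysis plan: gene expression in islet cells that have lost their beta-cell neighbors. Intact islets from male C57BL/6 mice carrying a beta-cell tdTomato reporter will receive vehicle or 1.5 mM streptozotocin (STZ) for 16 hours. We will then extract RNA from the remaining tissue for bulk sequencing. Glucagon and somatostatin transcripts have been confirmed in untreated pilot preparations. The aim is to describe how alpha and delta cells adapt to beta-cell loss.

Dose selection will precede sequencing. Although STZ enters beta cells through GLUT2, 1.5 mM can kill nearly every islet cell, leaving RNA from dying tissue. Selectivity is expected near 1 mM, but evidence is limited, so we will test 0, 0.5, 1.0 and 1.5 mM. Dispersed islets and their supernatant will undergo viability staining and flow cytometry. Each type's survival is its living percentage of all cells, dead included, divided by that percentage in vehicle. We will sequence only at a dose where beta-cell survival falls and non-beta survival stays near one.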